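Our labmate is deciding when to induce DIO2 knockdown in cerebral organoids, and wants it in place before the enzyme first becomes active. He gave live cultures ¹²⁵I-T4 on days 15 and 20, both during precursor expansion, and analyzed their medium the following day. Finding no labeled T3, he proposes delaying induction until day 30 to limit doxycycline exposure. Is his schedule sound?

Day 30 could be too late, because precursor-rich organoids can have working deiodinase-2 without releasing detectable T3, perhaps because they retain it. Before fixing the date, he should sonicate organoids of each age and incubate the lysates with tracer, 1–2 nM T4 and 20 mM dithiothreitol, adding 10 nM unlabeled T3 to limit product loss to deiodinase-3. He should then extract the whole reactions with methanol and compare their chromatographic T3 peaks with tissue-free blanks. Knockdown must begin ahead of the earliest activity, so a positive day-15 lysate means testing younger cultures too.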